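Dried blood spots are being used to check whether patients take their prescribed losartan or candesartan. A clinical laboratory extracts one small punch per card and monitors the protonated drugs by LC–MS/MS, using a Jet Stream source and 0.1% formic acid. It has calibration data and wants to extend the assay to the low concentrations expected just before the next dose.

Unsaturated area equals amount injected times a response factor, which depends on the additive. Equal injections therefore reveal the gain: divide mean area with 1 mM ammonium fluoride by mean area with 0.1% formic acid. For most sartans on this source, expect about ten, meaning that formic acid forfeits roughly 90% of the attainable [M+H]+ signal. Start with fluoride, and check each drug using dilute replicates, because the evidence is limited. The benefit depends on compound class, and acidic herbicides and perfluorinated acids in negative mode shift by only tens of percent.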